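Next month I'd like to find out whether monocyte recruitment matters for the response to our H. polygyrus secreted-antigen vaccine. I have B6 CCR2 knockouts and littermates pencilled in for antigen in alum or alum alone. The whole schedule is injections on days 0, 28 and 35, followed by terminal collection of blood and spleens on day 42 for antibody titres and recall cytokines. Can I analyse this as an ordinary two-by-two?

I should run the full two-by-two and analyse it as usual. I'll fit genotype, vaccination and their interaction, using the alum-only animals to establish background in each genotype.

The combination of this strain and this vaccine does remind me of the difficulty in protection experiments. After 200 live larvae, knockouts given only adjuvant bleed intestinally and are lost on days 7–9, while vaccinated knockouts survive and rid the lumen of worms. For that kind of work I'd pilot survival, report it with the burdens, and compare vaccinated genotypes if only the unvaccinated knockouts were vulnerable. I wouldn't rely on that fallback with clodronate, where deaths extend to vaccinated mice.

My schedule, though, goes straight from the last boost to tissue collection. No mouse receives larvae, and those knockout deaths follow infection. Whether they reflect poor repair of larval damage or runaway inflammation, the trigger is absent here, so a challenge pilot would use animals for nothing.

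I'll randomise within litters, keep the routine checks after injection, and book all four groups.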